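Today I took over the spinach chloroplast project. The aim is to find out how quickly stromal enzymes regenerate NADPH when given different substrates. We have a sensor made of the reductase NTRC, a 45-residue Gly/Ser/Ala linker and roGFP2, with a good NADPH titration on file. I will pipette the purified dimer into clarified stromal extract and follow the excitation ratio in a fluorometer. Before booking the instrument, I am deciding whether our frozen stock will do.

I would shorten that linker to 30 residues if cells had to import the fusion into chloroplasts or mitochondria, because the long form can fail to accumulate there. But I am adding protein directly to an extract, so it has no membrane to cross. In solution the two lengths respond essentially alike, and recloning would buy me nothing. I'll keep the 45-residue stock, check a thawed aliquot with NADPH and record the 405/488 nm ratio as planned, with extract lacking added substrate running alongside.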